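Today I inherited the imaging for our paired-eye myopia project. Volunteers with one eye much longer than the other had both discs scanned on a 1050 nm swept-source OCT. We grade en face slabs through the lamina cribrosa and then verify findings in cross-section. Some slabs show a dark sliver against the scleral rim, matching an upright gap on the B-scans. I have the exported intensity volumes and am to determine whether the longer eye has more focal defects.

A conventional OCT image records only the light whose polarization matches the reference beam. Scleral collagen is birefringent, so it can change that polarization and make an intact rim look empty. My slabs and cross-sections come from the same signal, which means their agreement cannot settle this. Averaging would preserve the false gap too.

Here is my plan.

1. I will ask the manufacturer whether the scanner records two orthogonal polarization channels. A swept source does not guarantee this. If it does not, flagged eyes need dense volumes on a polarization-diversity instrument.
2. With equal reference power in the channels, I will save the complex signals E1 and E2. I will build a polarization-dependent volume as |E1 + E2|² and an independent one as |E1|² + |E2|².
3. Where shadows hide the lamina, I will convert both to attenuation using μ = ln(1 + I/S)/(2Δ). Here I is linear pixel intensity, S is the intensity summed below that pixel, and Δ is axial pixel spacing. This conversion leaves birefringence artifacts in place.
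4. I will find each sliver in the dependent volume first, since a wrong slice could pass for a vanished gap.
5. The deciding step is viewing that same slice in the independent volume. Restored tissue means artifact, and a remaining gap without shadowing supports real damage. I will cross-check the two en face slabs.

I cannot assume that pairing cancels the error, because the two eyes may have different scleras. There is too little evidence to say whether myopia makes the artifact likelier, so I will tally it for longer and shorter eyes separately.

Without rescans, I will describe the slivers as suggestive of focal defects, with birefringence artifact not excluded. I will also state the scanner model, list central holes on their own, and repeat the paired analysis with some slivers counted as normal.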